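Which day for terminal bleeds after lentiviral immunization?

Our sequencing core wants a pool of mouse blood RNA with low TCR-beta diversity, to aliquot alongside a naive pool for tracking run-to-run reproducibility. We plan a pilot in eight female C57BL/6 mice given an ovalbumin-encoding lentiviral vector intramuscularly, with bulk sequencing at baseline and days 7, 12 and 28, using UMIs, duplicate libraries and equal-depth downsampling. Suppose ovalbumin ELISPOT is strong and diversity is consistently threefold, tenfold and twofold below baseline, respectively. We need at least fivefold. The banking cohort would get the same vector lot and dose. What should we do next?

Only day 12 clears your threshold, so the question is whether a new cohort would land in the same window. Your pattern fits effector T cells expanding and then contracting, and the ELISPOT supports an ovalbumin response. The true minimum might fall a little either side, but you don't need to find it. With the same lot, dose and kind of mouse, a consistent tenfold drop leaves room for modest differences in timing.

The rebound by day 28 would matter if you needed animals that stayed low in diversity. Here, the repertoire is fixed once the blood is lysed, and later contraction is irrelevant. Frozen single-use RNA aliquots should preserve it. Nor does it matter whether some expanded clones recognize vector components, since the core only needs the same skewed material on every run.

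Could the drop be technical, or caused by repeated bleeding? UMIs, duplicate libraries and equal-depth downsampling make amplification or depth artefacts unlikely, and small serial bleeds would hardly produce tenfold clonal skewing that then reverses. Activated cells may contribute disproportionate amounts of TCR transcript, but that will be equally true of the RNA you bank.

Pooling deserves a little more thought. Even inbred mice expand largely different clonotypes, so combining animals raises diversity. The naive pool gains as well, which tends to preserve the ratio, but its measured diversity may be capped by sequencing depth. There is therefore some risk that a large pool shows less separation than individual mice do, and your existing reads can settle that without more animals.

Immunize the banking cohort and take terminal bleeds on day 12, a choice I'm quite sure of. Before mixing the RNA, computationally pool the pilot's day 12 reads and its baseline reads at the core's usual depth, and combine only as many mice as keeps the difference comfortably above fivefold.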